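Dear student,

A biochemist using one protein on beads to catch another naturally assumes that dividing catch by recovered bait corrects for losses. Yet with harsh washes, more bait can stay on when its partner binds. Poor binders then get a smaller divisor and look better than they are.

Spray researchers likewise divide a droplet's width on a leaf by its width in flight. Bubbles can inflate pipetted, surfactant-rich droplets, so the score can fall while coverage improves. Each yardstick responds to the experiment.

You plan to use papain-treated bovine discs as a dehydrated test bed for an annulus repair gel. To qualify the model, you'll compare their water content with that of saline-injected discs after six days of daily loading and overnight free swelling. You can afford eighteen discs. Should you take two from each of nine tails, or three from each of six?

Your yardstick also goes through the experiment, so its changes will be charged to papain. Like the bait and the airborne droplet, saline-injected outer annulus can gain, in this case by absorbing medium. Papain tissue near its native level would then look dry, and you'd test the gel on a deficit that doesn't exist. Not every lab finds this swelling, so check.

Take three per tail. Bait input and droplet volume are known beforehand, but native hydration has to be measured. Randomize each trio to saline, papain and day 0, weighing the last at dissection and then freeze-drying it. Accept the model as dehydrated only if papain outer annulus falls below day 0.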